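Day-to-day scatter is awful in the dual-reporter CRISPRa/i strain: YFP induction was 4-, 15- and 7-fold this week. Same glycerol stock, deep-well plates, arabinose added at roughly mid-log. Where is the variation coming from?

Most likely it comes from the state of the cells when the arabinose goes in. "Roughly mid-log" can span a doubling or two, and dCas9 and the guides need several generations to act, so a late induction leaves much less time before growth stops. Arabinose induction is also sensitive to catabolite repression, and at subsaturating doses it can switch on only part of the population.

First, though, look at this week's raw numbers. If the induced values agree and the uninduced ones wander, your problem is the denominator. A baseline near autofluorescence can easily turn one result into 4-fold or 15-fold. In that case, fix the gain, subtract a nonfluorescent strain and report both levels separately.

If the induced values move, take the timing out of the protocol. Grow three fresh colonies for a fixed 16 hours, dilute to OD600 0.01 directly into medium containing 0.2% arabinose, and read at a fixed OD, around 0.5. Use one batch of defined medium with glycerol and no glucose. If your strain metabolises arabinose, the dose will also fall during longer runs.

The next suspect is aeration, which varies in deep wells and affects both growth and YFP maturation. Use no more than 500 µL in 2 mL square wells, a breathable seal and about 900 rpm on a short-throw shaker. Before reading, give samples an hour in PBS with a translation inhibitor your strain is sensitive to, so the YFP can mature.

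One plate will separate these. Induce the same starter at OD 0.05, 0.2 and 0.6, each at two fill volumes, and see which recreates your spread. Include a constitutive YFP strain, since it reveals growth and reading effects independently of CRISPR. Your second reporter helps too: if repression weakens on the poor YFP days, the cause is shared, such as induction or dCas9.

Should scatter persist, run flow cytometry. An off population at saturating arabinose suggests plasmid loss or mutants, so retransform and make a new stock.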